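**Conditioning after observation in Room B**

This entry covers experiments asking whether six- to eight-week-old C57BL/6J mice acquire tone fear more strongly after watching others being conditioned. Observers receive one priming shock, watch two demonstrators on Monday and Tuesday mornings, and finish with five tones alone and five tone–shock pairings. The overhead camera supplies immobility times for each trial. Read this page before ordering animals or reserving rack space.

1. **Reserve group cages, and never isolate observers in preparation.** Although isolation is a common way to increase social motivation, starting it even 24 hours before observation weakens their own conditioning.
2. Establish groups of about four, without demonstrators, two to four weeks early, so that cagemates are familiar. Keep membership unchanged at Sunday's cage change.
3. Park waiting cages outside Room B, because overheard distress can support learning.
4. **Return observers to their own groups on Monday night.** It is unclear whether isolation does its harm before or between sessions, so avoid both.
5. After Tuesday's observation, limit solitary holding to about 15 minutes, so that separation stays brief.
6. Compute 100 × immobile seconds / 28 for the preshock periods of trials 7–10. These measure direct acquisition, where housing matters most.
7. Compare against identically housed and primed mice whose demonstrators received tones alone or unpaired shocks. These controls establish baseline and nonassociative freezing.
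8. Before changing strain or age, run a pilot crossing housing with observation, because this rule rests on limited evidence from young mice in mixed cages.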